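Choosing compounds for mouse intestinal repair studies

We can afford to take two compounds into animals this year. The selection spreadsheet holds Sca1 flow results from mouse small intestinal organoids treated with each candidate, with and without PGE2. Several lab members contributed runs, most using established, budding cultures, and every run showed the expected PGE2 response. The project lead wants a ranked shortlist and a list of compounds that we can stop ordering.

1. Retest on Day 1 any negative first dosed on Day 3 or later, before ranking or dropping it. Organoids activate YAP spontaneously for roughly 72 hours after plating. A compound that sustains this activity can lose its entire effect once it fades. PGE2 still works then, so the spreadsheet's controls cannot validate those negatives, and a ranking could simply reflect dosing dates.

2. Stain untreated cultures for nuclear YAP each day through Day 4. This confirms that dosing precedes the decline in our hands.

3. Put all contenders on one schedule so that their scores are comparable. Plate fragments on Day 0, give compound or vehicle on Day 1, and renew with or without 500 nM PGE2 on Day 2. Measure Sca1 among live cells on Day 3. Reduce PGE2 if the response saturates, because a ceiling conceals enhancement.

4. Run 500 µM melatonin alongside the candidates. Potentiation by this reference shows that the run could detect an enhancer.

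5. Rank by (combination − PGE2 alone) − (compound alone − vehicle), calculated within each biological replicate. Age-matched wells remove the passaging background, and consistently positive scores indicate more than additive effects.

6. Verify the leaders with Clu expression and a direct death assay. Sca1 is only one marker, and poor budding may reflect reversible quiescence.

7. Compare Day 1 and Day 3 starts for finalists and important negatives, using equal exposures and measuring active YAP and its targets. An exclusively early effect suggests that a compound maintains existing activity. The evidence comes only from high-dose melatonin in mouse organoids, so other compounds may differ, and dosing in animals needs separate testing.

8. Send forward the two strongest confirmed candidates. Label any late negative still awaiting its repeat as "untested during early YAP activity," and keep it in stock so that a useful compound is not abandoned.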